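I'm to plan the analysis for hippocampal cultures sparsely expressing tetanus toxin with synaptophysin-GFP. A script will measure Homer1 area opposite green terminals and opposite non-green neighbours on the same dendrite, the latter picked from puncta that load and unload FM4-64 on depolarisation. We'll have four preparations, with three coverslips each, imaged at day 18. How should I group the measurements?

Biased outlining is the obvious worry, but a script does the measuring.

I pause longer over sorting by a visible label, since thresholds misfile weak positives. Counting only visible mammary organoids, for instance, misses progenitors that make tiny clones. Likewise, toxin can destroy the release protein VAMP2 in terminals with no detectable GFP, putting silent synapses among the controls and shrinking any difference.

That requires darkness to be my only evidence of activity, though. Each of my controls must also take up and release dye, so each demonstrably recycles vesicles.

The neighbours will do. I'll calculate the green-minus-neighbour difference within each dendrite, nest dendrites within coverslips and preparations, and report the mean difference with its confidence interval.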